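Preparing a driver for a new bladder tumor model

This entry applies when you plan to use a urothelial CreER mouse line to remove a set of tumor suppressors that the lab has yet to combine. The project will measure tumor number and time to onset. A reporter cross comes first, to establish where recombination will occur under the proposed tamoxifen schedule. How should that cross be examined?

1. Match the planned dose and age, since labeling may vary with either. Include Cre-negative mice for background and uninduced mice for tamoxifen-independent activity.

2. Collect skin and internal tissues as well as bladder. One GFAP-CreER line, meant for glia, also recombines in rare skin endothelial cells. For a urothelial driver, similar activity is only a risk to check.

3. Co-stain for CD31, locate vessels, and then examine them for reporter. This is the essential step, because urothelial markers cannot identify labeled endothelium. Use confocal stacks to exclude adjacent cells.

4. Count across several sites and animals. With independent labeling, no positives in N endothelial cells gives a 95% upper bound of about 3/N. Record it as a detection limit.

5. Do this even if previous crosses were uneventful, because the genes deleted decide whether tumors appear. That GFAP line yields no cutaneous vascular lesions after Pten/Trp53 deletion, but nearly always yields angiosarcoma after Pten/Trp53/Ptpn12 deletion.

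6. If endothelium is labeled, list it as a possible tumor source, inspect the cohort for dark skin lesions, and search beyond the bladder at necropsy.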